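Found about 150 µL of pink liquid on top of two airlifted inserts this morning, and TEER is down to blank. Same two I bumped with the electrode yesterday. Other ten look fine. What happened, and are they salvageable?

The electrode almost certainly punctured the membranes or scraped off cells, letting basal medium leak up. With TEER at blank, drop both from this experiment. Check under the microscope to see whether they're worth keeping as spares:

- A tear or lifted membrane edge is permanent, so discard the insert.
- A bare patch on an intact membrane may close after three to seven days submerged. Airlift again once TEER recovers, and use it only for practice or pilots.

Contamination is unlikely with clear, pink liquid and only the bumped inserts affected. The other ten can carry on if they stay dry and hold their TEER. Next time, rest the long electrode arm on the well bottom and keep the short one clear of the cells, or use a chamber electrode with fixed spacing.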